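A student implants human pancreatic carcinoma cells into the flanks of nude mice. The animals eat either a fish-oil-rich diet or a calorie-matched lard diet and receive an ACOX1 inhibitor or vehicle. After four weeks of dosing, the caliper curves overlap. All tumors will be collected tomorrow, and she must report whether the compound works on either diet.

A quick verdict of "inactive" would treat unchanged size as proof that the cancer cells survived.

**1. How could the drug work without shrinking the tumors?**

In animals eating fish oil, blocking ACOX1 can reduce cancer-cell numbers while fluid, necrosis and perhaps stroma fill the space. Evidence is limited, especially for stroma, so she should measure each component.

**2. What should she measure?**

She should commit now to viable cancer burden, keeping size secondary. She weighs each tumor, bisects and drains it, and reweighs it. Three or more evenly spaced paraffin levels receive pan-keratin, vimentin and nuclear stains, with neighboring H&E to show necrosis. Burden equals drained weight × (area of non-necrotic, keratin-positive cells with intact nuclei ÷ total tissue area). Skin, tears and cavities are excluded, while necrosis and stroma stay in the denominator.

**3. How does she keep the comparison fair?**

Above all, she scores whole sections blind at fixed thresholds and retains torn specimens, which may be the best responders. She then compares drug with vehicle within each diet and tests the interaction on log burden.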